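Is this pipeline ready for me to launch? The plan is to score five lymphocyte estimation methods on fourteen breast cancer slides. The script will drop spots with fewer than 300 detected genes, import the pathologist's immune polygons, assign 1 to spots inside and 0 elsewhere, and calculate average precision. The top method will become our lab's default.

I keep returning to "0 elsewhere", which fills in an answer wherever a person gave none. Such defaults turn overlooked cases into confident negatives, so being right about them lowers a score. If the polygons skip an infiltrate, the methods that detect it slide down my table, and we could adopt one that shares the annotator's blind spots.

It isn't ready, because pathologists can leave even large, dense infiltrates unoutlined. I'll generate predictions, but insert a review before ranking. From all five methods, I'll export crops of unmarked spots above the slide's upper quartile plus 1.5 times the interquartile range, along with as many random spots and some polygon positives. A second pathologist will grade them shuffled and blind, on three levels, with the positive grade fixed beforehand. Candidates grading above random and like the positives will signal omissions. I'll name a default only if it leads with original labels, with reviewed spots corrected, and with disputed spots removed.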